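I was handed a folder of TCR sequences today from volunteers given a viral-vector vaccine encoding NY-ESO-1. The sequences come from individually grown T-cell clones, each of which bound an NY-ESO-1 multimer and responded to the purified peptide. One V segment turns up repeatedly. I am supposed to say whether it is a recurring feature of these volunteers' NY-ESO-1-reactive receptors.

I should go ahead and tabulate V usage by donor, counting each distinct clonotype once. I would need sequenced empty-vector controls if these were bulk blood repertoires, because the preparation can drive large expansions even when ELISPOT points overwhelmingly to the insert. But every receptor in my folder comes from a clone with verified specificity, so unrelated vector responders are not contributing to my counts. If the segment recurs across donors, I will report it as a shared feature of the NY-ESO-1-reactive clones we recovered.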